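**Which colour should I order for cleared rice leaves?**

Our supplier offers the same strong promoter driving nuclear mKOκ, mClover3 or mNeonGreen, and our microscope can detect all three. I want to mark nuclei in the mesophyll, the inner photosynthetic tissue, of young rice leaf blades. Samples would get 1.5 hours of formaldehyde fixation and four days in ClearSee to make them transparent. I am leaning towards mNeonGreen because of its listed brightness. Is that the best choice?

Listed brightness does not tell you what survives preparation. In fixed and cleared rice blade mesophyll, nuclear mNeonGreen is barely detectable, even after scraping or overnight fixation, so you would have to view it live in scraped leaves. mClover3 gives strong signal there, but requires surface scraping and three hours in fixative. Well-expressed nuclear mKOκ stays bright with the 1.5 hours you propose, as do mTurquoise2 and tdTomato. Order mKOκ, fix 5 mm pieces under vacuum in fresh 4% formaldehyde with 0.1% Silwet L-77, wash them, and keep your four-day clearing schedule.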